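Killing assays in fission yeast are meant to measure how well a nuclease cuts DNA. Near a dispensable chromosome end, however, cut cells can acquire a new end and survive, making an excellent enzyme look inactive.

Fungal mating assays count colonies carrying both parents' drug resistances to measure cell fusion. In species whose nuclei merge early, mutants unable to merge them fuse normally but yield fewer colonies, probably because the products arrest or die. Each assay registers an event only if something else also happens.

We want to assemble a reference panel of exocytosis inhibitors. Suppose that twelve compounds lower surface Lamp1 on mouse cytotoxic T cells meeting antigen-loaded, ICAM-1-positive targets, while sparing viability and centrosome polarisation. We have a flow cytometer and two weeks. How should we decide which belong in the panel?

Strong Lamp1 staining needs target contact besides exocytosis, much as a colony needs growth besides fusion. Adhesion inhibitors could therefore enter the panel under the wrong label. Adding PMA and ionophore bypasses TCR signalling, but may leave the integrin requirement standing, even with normal CD69. Findings vary between labs, so verify this in our cells.

1. Measure Lamp1 and CD69 at 90 minutes with nothing, drugs (10 ng/mL PMA, 1 µM A23187), targets, and both.
2. Include 10 µg/mL LFA-1-blocking antibody and an isotype control.
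3. Subtract drugs-only Lamp1 from the combined response. Losing only this difference suggests impaired contact.
4. Shortlist compounds that reduce the drugs-only response, provided that vehicle controls clearly exceed background.
5. Check conjugation, ICAM-1 adhesion and integrin pulling before admitting any compound.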